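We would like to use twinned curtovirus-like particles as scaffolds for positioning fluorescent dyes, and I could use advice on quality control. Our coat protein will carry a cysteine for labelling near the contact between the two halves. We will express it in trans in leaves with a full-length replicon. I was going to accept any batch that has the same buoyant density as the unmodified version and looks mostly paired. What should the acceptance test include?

Build the test around the junction between the halves. In leaves expressing a begomovirus coat protein in trans with full-length DNA, interface mutants can give normal density and abundant adjacent round shells, yet no true geminates. Such a batch would meet both of your criteria. Whether your curtovirus variant behaves that way is unsettled, so regard its pairs as unidentified until you inspect them.

Purify the unmodified protein's particles in parallel and dialyse each peak. Load 10 μL per glow-discharged formvar/carbon grid for 5 minutes, followed by three 15–20 second water washes and 15 seconds of 2% uranyl acetate. Blot, air dry and image by electron microscopy.

On coded images, count a pair as twinned only if a straight line crosses its whole width between the halves. Expect many pairs to fail even in the control, since wild-type proteins supplied in trans also make doubles. Set your acceptance threshold on the frequency of these junctions relative to the control, and reject the variant if only the control has them.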